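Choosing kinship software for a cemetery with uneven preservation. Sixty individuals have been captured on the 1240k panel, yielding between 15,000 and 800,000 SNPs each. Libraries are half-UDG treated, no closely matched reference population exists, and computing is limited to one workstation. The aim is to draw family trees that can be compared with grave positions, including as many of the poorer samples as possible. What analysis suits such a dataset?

I would use KIN as the main analysis and READv2 as a cross-check. Neither needs external allele frequencies, and both run on a workstation. KIN works from BAMs, classifies up to third degree and separates siblings from parent and child, which is what you need for trees.

Start with deduplicated reads, filter at mapping and base quality 30, and mask two bases at each end for residual damage. Estimate contamination and set aside samples above roughly 5%, or use KIN's correction. Prepare KIN's input with KINgaroo, and make pseudohaploid autosomal calls with pileupCaller for READv2. Keep transitions, since your poorer samples cannot spare them. Both programs normally assume the median pair is unrelated, so check that baseline among your better samples in case one family dominates.

The real limit is overlap per pair. A 15,000 SNP sample shares roughly 10,000 sites or more with your best one, usually enough for first and second degree, but only a few hundred with another poor sample. Filter pairs rather than individuals, treating calls below a few thousand shared SNPs as provisional and third degree as needing around 15,000 or more. Record insufficient overlap as unknown rather than unrelated.

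Before assigning generations, plot windowed mismatch rates along the chromosomes for each first-degree pair, since genome-wide summaries can occasionally make parent and child look like siblings. Parent and child stay near 0.75 times the unrelated rate, while siblings have long stretches at 0.5, 0.75 and 1. Leave the type open if data are too sparse.

Build cores from confident first-degree pairs, then attach poorer samples through their best-covered relatives, checking against genetic sex, haplogroups and age at death. Keep grave positions out of this step to avoid circularity, then test relatedness against burial distance by permutation.

For more distant links and a second check on first-degree types, add ancIBD on imputed samples above about 600,000 SNPs. NgsRelate is a useful alternative if you have enough unrelated individuals to estimate allele frequencies from the cemetery itself.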